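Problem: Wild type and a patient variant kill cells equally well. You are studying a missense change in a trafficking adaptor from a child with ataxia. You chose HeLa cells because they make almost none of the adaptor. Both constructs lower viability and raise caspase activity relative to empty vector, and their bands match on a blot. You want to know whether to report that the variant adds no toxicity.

Repeat the comparison with and without knockdown of any abundant paralog that shares the adaptor's job or binds it. Added wild type may push their combined activity to a lethal level, hiding the variant's own toxicity.

1. Measure candidate paralogs in your cells.
2. Transfect control or paralog siRNA, starting at 7.5 nM. Choose a depletion that leaves vector cells healthy.
3. After 24 hours, give each group vector, wild type or variant at 1 µg/mL. Leave overnight and allow 24 hours of recovery.
4. Read viability and caspase activity, and blot for depletion and matched expression.
5. Divide by vector given the same siRNA, then test the construct-by-siRNA interaction across independent experiments.

If wild type becomes harmless while the variant still kills, a toxic gain of function is supported, since an inactive protein should resemble vector. Verify this with a second siRNA and in patient cells. If both still kill, check depletion and titrate expression. Evidence for such masking is narrow, so let these six conditions decide whether it applies.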